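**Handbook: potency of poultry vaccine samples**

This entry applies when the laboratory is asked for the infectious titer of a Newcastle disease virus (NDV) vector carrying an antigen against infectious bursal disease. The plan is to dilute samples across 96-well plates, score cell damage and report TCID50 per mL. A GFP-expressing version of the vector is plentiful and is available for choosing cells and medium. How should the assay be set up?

1. Judge the assay with the vaccine construct, because GFP can hide a weak setup. Spike-expressing NDV reads lower on HEK293 in DMEM than on Vero in VP-SFM, while GFP-expressing NDV reads similarly on both. For this untested insert, assume neither a gap nor agreement.
2. Seed adherent Vero in VP-SFM, the default because it detects the spike vector better.
3. Next day, add serial vaccine dilutions with 1 µg/mL trypsin, keeping uninfected wells for comparison.
4. Score damage on days 4 and 7, and report the Spearman–Kärber titer from these Vero plates.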